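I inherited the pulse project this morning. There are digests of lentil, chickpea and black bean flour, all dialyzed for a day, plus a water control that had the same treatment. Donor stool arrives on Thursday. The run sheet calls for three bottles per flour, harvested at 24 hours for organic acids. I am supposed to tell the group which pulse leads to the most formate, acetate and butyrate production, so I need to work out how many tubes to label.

One harvest will only tell me what is there at the end. To call the excess over water "production," I would have to know that the bottles started level. Do I? Dialysis ought to remove small acids, but some can remain in food digests. If the lentil bottles began rich in formate and the microbes ate part of it, I could report a gain where there had been a loss.

So I need tubes for time zero, for all twelve bottles. I will draw each sample right after adding stool, spin it promptly and freeze the supernatant. I cannot let chickpea stand in for the others just because they are all legumes. I will add draws at 5, 10 and 16 hours to catch any passing peak.

For each acid, I will subtract the bottle's own first reading from its later ones, then subtract the control's average change. That gives the net effect, which I will tabulate with baselines and replicate uncertainty.

Carryover is not well documented, and ours may be trivial. Assaying spare digest will help me find out.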